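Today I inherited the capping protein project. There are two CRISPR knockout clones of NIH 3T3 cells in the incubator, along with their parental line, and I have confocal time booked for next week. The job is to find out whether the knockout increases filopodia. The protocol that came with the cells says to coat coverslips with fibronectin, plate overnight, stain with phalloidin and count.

If I follow that protocol and see nothing, I won't know what it means. On fibronectin these knockouts can fill with stress fibers and oversized adhesions while their tendency to make filopodia stays hidden. I need surfaces they hold less tightly.

I'll make bare glass and poly-L-lysine (0.01%, 30 minutes, rinsed with water) my main conditions, keeping fibronectin (20 µg/mL, one hour) for comparison. Normal cells respond to coating too, so all three lines go sparsely onto everything.

Overnight worries me because matrix accumulates on glass. I'll hold serum steady, try 3, 6 and 18 hours, and take the first time with all lines attached and parental spreading settled. Those times and the poly-L-lysine recipe are only starting guesses.

I'll fix gently, stain actin and vinculin, and measure filopodia number and length in unsaturated stack projections. Live imaging should sort out retraction fibers. My answer will be the knockout minus parental gap on each named surface, and whether it widens as adhesion weakens.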